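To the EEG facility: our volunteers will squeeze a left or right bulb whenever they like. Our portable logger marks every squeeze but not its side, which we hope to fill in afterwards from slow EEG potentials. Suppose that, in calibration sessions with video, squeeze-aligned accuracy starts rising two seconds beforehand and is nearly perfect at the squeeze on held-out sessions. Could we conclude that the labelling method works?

An early rise in an aligned curve can come from mere persistence, since a slow signal that differs at an event also differs shortly before it. Your two seconds may well reflect relaxation time. To call them prediction, you would need windows sampled independently of squeezes and a null with matching dynamics.

Your question, though, is which hand made a squeeze that is already known to have happened. Calibration selects epochs exactly as routine use will, and the classifier will never be asked about stretches without a squeeze. Whatever causes the ramp, accuracy at the event stands. So yes, under the conditions calibrated, the method would work. Keep the aligned epochs and report the held-out error rate at the squeeze.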